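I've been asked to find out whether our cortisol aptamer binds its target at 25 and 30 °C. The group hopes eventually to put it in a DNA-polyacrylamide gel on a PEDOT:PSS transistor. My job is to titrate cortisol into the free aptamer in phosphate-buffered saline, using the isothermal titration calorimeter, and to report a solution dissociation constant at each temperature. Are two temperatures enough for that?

Those temperatures give me pause, because on a gel-coated transistor a cortisol aptamer can go silent at 25 to 30 °C, responding in opposite directions on either side. That is documented for just one sequence, but if I were judging binding from current, I'd also measure cooler and warmer.

My readout, though, is the heat of binding in solution, and even that silent aptamer still binds there. Nothing I report depends on transistor polarity. I'll titrate at 25 and 30 °C as planned, subtract matched dilution controls, and report the fitted constants for the free aptamer.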